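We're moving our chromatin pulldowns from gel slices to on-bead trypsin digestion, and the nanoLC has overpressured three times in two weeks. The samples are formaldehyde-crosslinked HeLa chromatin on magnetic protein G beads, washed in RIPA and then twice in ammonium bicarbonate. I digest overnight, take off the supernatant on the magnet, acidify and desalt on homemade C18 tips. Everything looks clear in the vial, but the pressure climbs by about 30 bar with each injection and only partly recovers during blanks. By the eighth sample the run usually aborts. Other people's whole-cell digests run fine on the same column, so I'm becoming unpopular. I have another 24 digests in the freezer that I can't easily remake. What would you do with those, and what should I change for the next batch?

My best bet is that magnetic beads or fines are reaching the column. A clear vial can still contain enough to block a frit, and homemade tips can let them through or shed C18 of their own. Your 24 digests should be recoverable.

Thaw two, leave them on the magnet for five minutes, then spin the supernatant at 16,000 to 20,000 g for 15 minutes. Transfer to low-bind tubes, leaving the bottom few microlitres, and desalt on commercial tips. Dry, redissolve in loading solvent and spin again just before filling the vials. A prerinsed, low-binding 0.22 micron spin filter adds protection, at some cost in recovery.

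Have the blocked trap or frit replaced, and ask for an inline filter or sacrificial trap. Inject a buffer-only eluate from your homemade tips first, since a pressure rise there implicates the tips. Then make three or four small injections of the rescued samples, comparing pressure at the same flow and solvent composition. If it stays flat, process the rest.

If it still climbs, suspect DNA, which trypsin releases from chromatin and which can precipitate in acid or acetonitrile. Dry an aliquot, redissolve in 50 mM ammonium bicarbonate with 2 mM magnesium chloride, and add about 25 units of Benzonase for 30 to 60 minutes at 37 °C. Then acidify, spin and desalt. Residual RIPA is the other candidate: deoxycholate precipitates in acid, while NP-40 shows up as peaks 44 Da apart. C18 removes neither well, so extract with water-saturated ethyl acetate or fall back on SCX tips.

For the next batch, follow RIPA with four or five detergent-free washes, changing tubes at the last because detergent clings to plastic. After digestion, clear twice on the magnet, treat with Benzonase, acidify and spin hard before desalting. Keep the final spin before loading, and run two samples before queuing the whole set.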